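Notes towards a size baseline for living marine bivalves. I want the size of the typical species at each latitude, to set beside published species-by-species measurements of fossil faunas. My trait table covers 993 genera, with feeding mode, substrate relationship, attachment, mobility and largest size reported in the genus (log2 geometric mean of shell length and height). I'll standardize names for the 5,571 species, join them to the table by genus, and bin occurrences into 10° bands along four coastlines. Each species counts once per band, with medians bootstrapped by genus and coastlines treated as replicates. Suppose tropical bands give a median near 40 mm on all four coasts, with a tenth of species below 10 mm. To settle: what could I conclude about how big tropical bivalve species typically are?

The join gives every species the largest size reported in its genus. With 5,571 species in 993 genera, there are about 5.6 species per genus, so most will inherit a larger relative's measurement. Would that shift the median enough to matter? It would be harmless if congeners were nearly equal in size, but they often differ severalfold, and the error runs only upwards. Species-rich genera have more chances to include a giant, and they also contribute the most entries to each band. The record holder need not even live in the tropics.

As a rough illustration, an average gap of one log2 unit would turn a true median of 20 mm into 40 mm. The table cannot tell me the actual gap. The small end is affected too, since a species falls below 10 mm only if its whole genus does.

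Agreement among coasts is no protection, because all four use the same table, and bootstrapping only puts an interval around the inflated value. The fossils were measured species by species, so they do not share this bias, and the comparison could create an apparent size increase towards the present. I need species-level sizes measured the same way as the fossils, at least for a random sample per band, or else both datasets rescored by genus maximum.

I can conclude only that the median tropical species belongs to a genus whose largest member reaches about 40 mm. The typical species is smaller, possibly much smaller, and probably well over a tenth are below 10 mm.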